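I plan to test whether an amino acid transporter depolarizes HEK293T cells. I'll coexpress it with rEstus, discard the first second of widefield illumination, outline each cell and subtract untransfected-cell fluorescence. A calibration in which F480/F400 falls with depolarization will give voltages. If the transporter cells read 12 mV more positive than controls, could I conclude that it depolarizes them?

Photoswitching is the usual worry, but discarding that first second lets it settle. My concern is that you credit everything inside an outline to its surface. A total overstates one component whenever others contribute and the blank lacks them. Sequencers meet this when they call every read that fails to match the host bacterial, although that remainder includes host repeats.

Your extra contributor is internal rEstus, which ignores plasma membrane voltage and can be dark at 480 nm yet bright at 400 nm, probably because its compartments are acidic. It lowers the ratio, so your 12 mV might only mean more sensor inside.

Untransfected cells have no sensor and cannot correct this. Trace a narrow rim at 480 nm, remove stretches touching internal spots at 400 nm, and measure both channels on those pixels. Recalibrate with voltage-clamped cells selected the same way before comparing the groups.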